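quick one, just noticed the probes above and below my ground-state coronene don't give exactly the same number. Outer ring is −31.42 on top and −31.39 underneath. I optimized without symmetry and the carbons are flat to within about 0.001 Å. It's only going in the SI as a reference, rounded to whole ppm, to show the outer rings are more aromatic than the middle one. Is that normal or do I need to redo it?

That's normal, and you don't need to redo it. The two faces only have to match exactly if the molecule and probes have an exact mirror plane, and an optimization without symmetry leaves tiny deviations from that. The shielding changes quickly enough with height that a thousandth of an ångström, along with a little numerical noise, can account for 0.03 ppm.

Both values round to −31 ppm, and the difference is far too small to affect your comparison with the middle ring. Report the average of the two faces, treat the middle ring the same way, and note in the SI that the faces agree to within 0.1 ppm for the outer ring.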